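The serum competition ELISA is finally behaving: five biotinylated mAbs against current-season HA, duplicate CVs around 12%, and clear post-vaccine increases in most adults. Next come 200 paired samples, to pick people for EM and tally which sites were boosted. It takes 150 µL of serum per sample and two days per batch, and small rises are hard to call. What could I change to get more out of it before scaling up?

I'd move to 384-well plates and run a short dilution series, with each person's pre and post samples side by side. At 25 µL per well, four threefold dilutions from 1:10, in duplicate against five mAbs, need about 50 µL of serum including dead volume. Your 400 sera would fill roughly 50 plates, so borrow a dispenser and washer. Coating batches ahead should leave one working day per run. If you have no 384-well equipment, half-area 96-well plates give much of the serum saving.

For small rises, check the probe concentrations first. Use each biotinylated mAb near its EC50, since a saturating probe hides modest competition, and preincubate the serum for an hour. Put a pooled serum curve, negative serum, no-serum wells and unlabelled self-competition controls on every plate. Report titres relative to the pool, because percent inhibition at one dilution flattens in people who start high.

Before committing, run about 20 pairs spanning weak to strong responses in both formats, and repeat the new format on another day. Include identical aliquots as mock pairs, and set each mAb's threshold from the spread of their log ratios. With 12% CVs, signal differences below about 25% could be noise, and the titre threshold may be wider. Keep an indeterminate category, and reserve single lots of HA and probes for the whole study.

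The tally needs one more control, which is to compete the five mAbs against each other. Antibodies can block neighbouring sites, so overlapping probes shouldn't count as independent boosts. Add a total HA binding titre to distinguish a general rise from a shift in specificity, and confirm key site assignments with epitope-knockout HAs on a subset.

For EM, choose strong responders with contrasting profiles, plus a few whose binding rose without more competition, as they may target sites your panel misses. Plan on one or two older HAs from your donors' childhoods too. Recalled antibodies can bind current HA as bivalent IgG in your ELISA yet be missed as Fabs in EM, while still showing on the older strain. How often this happens within a subtype is unknown, so map a few donors' pre and post samples on each HA separately, and keep the strains that add boosted sites. Set aside about 1 mL per time point now if you can. If the ELISA pilot disappoints, your current assay is good enough to scale.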